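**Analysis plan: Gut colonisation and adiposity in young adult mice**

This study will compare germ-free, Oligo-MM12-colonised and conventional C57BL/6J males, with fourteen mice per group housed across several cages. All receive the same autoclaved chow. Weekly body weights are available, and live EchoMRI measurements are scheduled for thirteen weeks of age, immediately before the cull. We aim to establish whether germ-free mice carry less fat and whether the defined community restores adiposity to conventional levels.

Use fat depot mass, dissected blind, as the primary outcome.

**Rationale.** The full caecum weighs around 3 g without microbes, 1.5 g with a minimal community and 0.5 g in conventional mice. EchoMRI appears to assign germ-free caecal contents inconsistently to fat or water. With only 2–4 g of body fat present, the error can range from slight to around half the reading, enough to conceal a real deficit.

Calibration does not address gut contents, and no fixed factor can remove so variable an error. Correcting body weight leaves measured fat unchanged. Rescanning after caecum removal introduces a separate artefact that can elevate conventional readings. None of these will be used to correct scanned fat.

**Procedure.**

1. Scan the live mice for lean mass, which remains usable as a covariate.
2. At the cull, operator A will weigh each mouse, then remove and weigh its full caecum out of operator B's sight.
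3. Operator B, blinded to group and caecal size, will dissect and weigh interscapular brown, inguinal white and visceral white fat, following written anatomical boundaries.
4. Compare each depot in grams, giving group differences with 95% confidence intervals and accounting for shared cages.
5. Adjust for size by fitting depot mass = intercept + group effect + slope × lean mass. If lean mass is unavailable, substitute body mass minus full caecal mass throughout. Do not use total body mass, since about a tenth of it is caecum in germ-free animals.
6. Plot scanned fat against summed depots, marking the groups. Higher or more dispersed germ-free readings at a given depot mass will suggest caecal interference.

**Interpretation.** Depots will be reported as an index of adiposity because they omit some body fat. Should dissection data be lost, scans alone will not support a claim of similar fat mass. Evidence for the artefact is limited to young, chow-fed males and lacks a chemical reference, so step 6 will serve as our local check.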